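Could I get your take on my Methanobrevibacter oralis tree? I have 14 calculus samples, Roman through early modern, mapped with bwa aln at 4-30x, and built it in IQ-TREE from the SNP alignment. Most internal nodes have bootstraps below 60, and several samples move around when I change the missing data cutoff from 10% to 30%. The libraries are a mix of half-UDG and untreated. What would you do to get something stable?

I'd rebuild from transversions only, using your best-covered, unmixed samples first. My leading suspect is damage in the untreated libraries combined with thin coverage, since each missing data cutoff admits a different set of errors.

- For damage, check whether long terminal branches and excess C-to-T and G-to-A singletons track library treatment. Transversions sidestep this. If too few remain, trim two bases for half-UDG libraries and trim untreated ones according to their damage plots.
- For mixtures, plot minor allele frequencies per sample. Ancient calculus contains other Methanobrevibacter species that map to M. oralis, so map competitively and exclude samples that stay mixed. A sample dominated by a relative can look unmixed, so if any show excess transversions or share missing genes, assemble them and check for about 95% or higher average nucleotide identity to M. oralis before keeping them.
- For low coverage, see whether the wanderers are your 4-6x samples. Require depth 3-5, MAPQ 30 and 90% agreement, build a backbone from samples above about 10x, and place the rest with EPA-ng.
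- For recombination, run Gubbins or ClonalFrameML on the whole-genome alignment and mask the tracts it finds.

In IQ-TREE, supply constant site counts with -fconst or use +ASC on strictly variable sites, and run 1,000 ultrafast bootstraps plus SH-aLRT, trusting nodes with at least 95 and 80 respectively.

If the clean backbone still changes between cutoffs, the data may not resolve those splits. Collapse them and report the clades that survive both settings.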